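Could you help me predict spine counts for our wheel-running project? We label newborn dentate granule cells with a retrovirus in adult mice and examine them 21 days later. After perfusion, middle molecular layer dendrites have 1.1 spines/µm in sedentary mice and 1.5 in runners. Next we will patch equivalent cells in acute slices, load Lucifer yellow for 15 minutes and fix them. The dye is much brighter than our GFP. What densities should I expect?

Expect lower counts in both groups. Multiply each perfused value by 0.56, giving about 0.62 spines/µm for sedentary mice and 0.84 for runners. The ratio should remain near 1.4, while the gap narrows from 0.40 to about 0.22. Use that smaller gap when choosing animal numbers.

Bright dye and the extra spines seen in CA1 slices both suggest an increase, but neither is a good guide to patched immature granule cells. Their new spines may withdraw during slicing or filling. The cause is unsettled and the evidence is limited, so allow for a multiplier of 0.4 to 0.75, or wider if your protocol differs.

Run a pilot with a set interval after slicing, your 15-minute fill and uniform fixation. Replace 0.56 with the filled mean divided by the perfused mean. Also count unpatched GFP cells in those slices. A shortfall against perfused tissue points to slicing or fixation, and an additional shortfall in filled cells points to patching or filling.

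Report the running effect separately for each preparation.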